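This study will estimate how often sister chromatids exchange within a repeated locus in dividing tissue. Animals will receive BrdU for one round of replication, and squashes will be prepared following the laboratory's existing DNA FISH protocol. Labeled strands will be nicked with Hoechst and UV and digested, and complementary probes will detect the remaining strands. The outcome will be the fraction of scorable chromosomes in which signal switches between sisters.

The default would be to score squashes fixed in the standard 45% acetic acid. However, that treatment can yield BrdU-independent signal within minutes, probably by breaking both strands, and so could add or mask apparent exchanges. We will instead fix in 13% acetic acid/4% formaldehyde for 4–5 minutes. A batch will enter the analysis only if its fully processed no-BrdU control is essentially free of signal. Because the recipe rests on experience with fly testis rDNA, we will validate it first, reducing the acid if necessary while preserving readable spreads.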